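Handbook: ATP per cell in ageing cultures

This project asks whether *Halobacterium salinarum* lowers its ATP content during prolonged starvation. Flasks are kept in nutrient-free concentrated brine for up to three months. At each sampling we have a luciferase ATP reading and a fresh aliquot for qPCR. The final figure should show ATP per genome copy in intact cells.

Dead-cell DNA inflates the denominator, and propidium monoazide (PMA) blocks it incompletely in brine.

1. Move cells into 2 M NaCl, 25 mM KCl and 15% sucrose, because sucrose protects them at reduced salinity.
2. Loosen the S-layer with 5 mM EDTA for 10 minutes, which aids PMA while sparing live signal.
3. Incubate with 50 µM PMA, illuminate, and quantify a roughly 580 bp target as your denominator. Suppression should exceed 10 cycles, dropping toward six without EDTA or three with short targets.

Only one strain supports this, so check microscopically that starved cells withstand preparation.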